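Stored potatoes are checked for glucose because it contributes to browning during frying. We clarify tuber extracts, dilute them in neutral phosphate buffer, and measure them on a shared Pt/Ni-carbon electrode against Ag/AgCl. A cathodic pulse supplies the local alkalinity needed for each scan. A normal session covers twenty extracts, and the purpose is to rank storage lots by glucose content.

1. Begin with five full cycles (steps 2 and 3) in fresh buffer to sharpen the nickel peaks.
2. With the stirrer off, generate hydroxide at −0.9 V for 20 s. Scan at once from 0 to +0.8 V and back at 50 mV/s.
3. Always finish with 60 s at −0.2 V, then exchange the solution. This matters most, because a fading response makes the last lots look low in sugar. The mild potential is thought to free gluconate from nickel, the metal that oxidizes glucose here.
4. Make no substitutions for step 3. The stronger pulse in step 2 does not stop the fading. Moving toward oxidative cleaning, as one would for platinum, is harmful even at 0 to +0.2 V.
5. Treat standards identically, and dilute extracts into the linear range so that readings are comparable.
6. Validate before ranking lots, since support for the exact setting is narrow. Using separate electrodes, rerun the strongest standard without a hold and with several near −0.2 V. Select for stable raw currents, then check blanks and spiked extract.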